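Aminooxyacetate is meant to reveal how much hydrogen sulfide a particular bacterial enzyme makes. Yet treated cultures can release more gas, probably because the compound also inhibits sulfide-consuming relatives of that enzyme while other sources keep working.

Plant scientists meet something similar with streptomycin. Applied to stop photosystem repair, it also makes a protective pigment linger, possibly as an indirect response to the blocked repair. In neither case does the drug's label list everything that it changes.

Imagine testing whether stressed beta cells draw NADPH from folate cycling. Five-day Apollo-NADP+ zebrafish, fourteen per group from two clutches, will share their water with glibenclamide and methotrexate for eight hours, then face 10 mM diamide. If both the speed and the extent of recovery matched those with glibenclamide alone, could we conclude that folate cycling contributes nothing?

That inference treats no net change as no activity. But when a drug alters two processes feeding one signal, either can conceal the other. Alongside folate cycling, the counterpart of the sulfide consumers and the pigment enzyme is NAD kinase, which makes NADP+. Hours of methotrexate possibly inhibit it, stopping stress from enlarging the pool. There would then be no surplus for the folate block to leave oxidised, and an active pathway would be written off.

So the conclusion would be unsafe, because continuous methotrexate erases the evidence. Let 20 µM glibenclamide act for eight hours, and confine 50 µM methotrexate to the closing hour, keeping co-treatment as a comparison. Late dosing leaves half-time apparently untouched but lowers the recovery plateau. Read the folate contribution from that deficit, and measure NADP pools before blaming the kinase for its disappearance.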